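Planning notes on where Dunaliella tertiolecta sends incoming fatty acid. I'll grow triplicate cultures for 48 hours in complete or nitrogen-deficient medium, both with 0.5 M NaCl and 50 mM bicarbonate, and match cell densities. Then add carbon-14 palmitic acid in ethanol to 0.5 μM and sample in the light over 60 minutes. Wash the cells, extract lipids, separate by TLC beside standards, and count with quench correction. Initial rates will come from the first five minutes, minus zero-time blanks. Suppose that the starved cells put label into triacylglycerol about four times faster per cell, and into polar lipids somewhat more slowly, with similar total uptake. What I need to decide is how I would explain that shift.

If my explanation proved wrong despite clean blanks, I would first suspect that the palmitate itself had driven storage. At roughly a million cells per millilitre, though, 0.5 µM supplies about 0.1 pg per cell, against a rough estimate of several picograms of existing fatty acid. Only part enters within five minutes, and both cultures get the same dose and ethanol. That is unlikely to create a fourfold difference, whereas 48 hours of starvation readily could.

I also wonder about dilution by unlabelled acyl-CoA, which my blanks cannot reveal. A smaller pool in starved cells would raise its specific activity, but that should increase labelling of both lipid classes. Here they move in opposite directions with similar uptake, so dilution limits claims about absolute synthesis without explaining the shift.

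I would explain the result as nitrogen starvation redirecting incoming fatty acid towards triacylglycerol. Slower growth reduces demand for membrane lipids, while the capacity to acylate diacylglycerol probably increases. Such early labelling favours fairly direct incorporation over recycling of old membranes. I would report a change in partitioning of exogenous palmitate, without claiming that total triacylglycerol synthesis rose exactly fourfold or that a particular enzyme was responsible.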